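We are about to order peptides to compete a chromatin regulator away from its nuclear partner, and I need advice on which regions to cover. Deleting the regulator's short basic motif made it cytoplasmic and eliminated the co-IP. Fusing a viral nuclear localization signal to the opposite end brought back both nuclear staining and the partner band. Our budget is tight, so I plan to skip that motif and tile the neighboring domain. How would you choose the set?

Keep the motif on your list until you have tested it. The viral signal is also basic and might replace it in binding, even from the opposite end, so the rescue leaves its role unresolved.

Before ordering, align the motif to the four-residue classical monopartite import core. Change only residue three, which importin needs least, to alanine and separately to something milder. Add no extra signal. Confirm nuclear staining, then repeat the co-IP alongside wild type and the deletion. If a nuclear mutant loses association, prioritize peptides spanning the motif and its flanks. Retained association still leaves the basic residues as candidates.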